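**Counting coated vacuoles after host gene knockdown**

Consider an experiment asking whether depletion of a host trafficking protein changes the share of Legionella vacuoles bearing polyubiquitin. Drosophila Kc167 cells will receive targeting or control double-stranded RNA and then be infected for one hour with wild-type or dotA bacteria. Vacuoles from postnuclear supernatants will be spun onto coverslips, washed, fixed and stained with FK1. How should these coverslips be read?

Read them directly. A coat can be missed when bright cytosol surrounds the vacuole, as one group reported for intact Kc167 and U937 cells, although U937 results vary by laboratory. Here the cytosol is washed away before staining, so that concern does not apply.

Make the routine check at equal, unsaturated exposures, confirming that wild-type vacuoles from control cells have clear rings and dotA vacuoles have almost none. With that separation in hand, score at least 100 vacuoles per replicate and compare the coated fractions in depleted and control samples.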